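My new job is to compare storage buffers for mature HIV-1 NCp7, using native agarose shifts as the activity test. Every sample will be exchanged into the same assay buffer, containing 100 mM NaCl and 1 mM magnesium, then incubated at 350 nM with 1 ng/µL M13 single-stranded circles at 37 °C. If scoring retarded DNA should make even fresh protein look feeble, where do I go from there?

Most people would blame carried-over storage additives, but the buffer exchange takes care of those.

The weaker point is that the test equates activity with slowing, although the thing being bound is an open, collapsible coil. When a ligand gathers such a coil together, the reduction in size can more than repay the added mass and neutralized charge. With about 3 µM nucleotides and one protein per nine, I am just where that gathering is strongest. My best samples could score as inactive, and I might discard the buffer that preserves them.

Under these dilute conditions with magnesium, working NCp7 compacts each circle so that it migrates faster than naked DNA. Pushing signal into the well with more protein, more concentrated reactions, less salt or magnesium, or linear DNA would only measure aggregation, a separate step.

I will therefore change the score. Each sample gets a 0–600 nM titration, incubated for 30 minutes and run overnight on a long 1% gel beside free DNA and fresh protein. I will rank buffers by how little protein gives the fastest band, and log smears separately.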